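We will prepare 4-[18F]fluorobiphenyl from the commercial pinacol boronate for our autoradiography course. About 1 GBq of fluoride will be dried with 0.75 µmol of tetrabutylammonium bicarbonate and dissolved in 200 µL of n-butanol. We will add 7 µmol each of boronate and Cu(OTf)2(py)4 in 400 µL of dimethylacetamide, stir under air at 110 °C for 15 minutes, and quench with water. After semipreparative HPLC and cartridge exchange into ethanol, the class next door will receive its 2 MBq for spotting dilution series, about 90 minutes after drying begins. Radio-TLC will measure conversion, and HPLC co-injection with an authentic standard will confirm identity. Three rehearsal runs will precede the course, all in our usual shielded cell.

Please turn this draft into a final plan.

Your activity margin is generous. After 90 minutes, decay leaves about 570 MBq, so delivering 2 MBq requires a decay-corrected yield below 0.4%.

Little in the mixture threatens that. Bicarbonate can deactivate the copper complex, but 0.75 µmol is small beside 7 µmol of copper. Butanol hydrogen-bonds to fluoride and can couple with the boronate, yet it also helps recover activity from the vial wall, and precursor is in vast excess over fluoride. Air and copper will probably make some phenol and homocoupled material, which HPLC should remove. Biphenyl from protodeboronation could follow the product through purification, but it is nonradioactive, and a spotted dilution series depends on neither chemical purity nor molar activity. Your rehearsals will reveal any serious yield problem.

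The product itself deserves more thought, because it has to stay where the students put it. Fluorobiphenyl is small, neutral and appreciably volatile, despite its high boiling point. The cartridge exchange sensibly avoids an evaporation step, but the ethanol still evaporates at spotting, leaving a minute mass exposed. On glass or plastic, and possibly paper, some could escape, distorting the series and contaminating the imaging screen. I am unsure how large the loss would be on your support, and rehearsals that end at the product vial would miss it. Silica should hold the compound much better, which also makes a promptly read radio-TLC less of a concern.

For the final plan, keep the drying, labelling, purification, identity check and three rehearsals as drafted, and deliver 2 MBq in ethanol. Specify that the class spots onto silica TLC plates in a fume hood and seals them in thin polyester film as soon as the ethanol has dried, without heating, before exposure.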